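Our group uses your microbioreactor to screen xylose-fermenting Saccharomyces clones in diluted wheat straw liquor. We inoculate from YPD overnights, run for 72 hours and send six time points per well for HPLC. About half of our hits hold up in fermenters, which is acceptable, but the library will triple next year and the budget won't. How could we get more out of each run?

I'd cut HPLC to two time points per well, which covers three times the clones with the same number of injections. Take one midway through xylose consumption, for rate, and one near the end, for ethanol yield and xylitol. Check this first by reranking your old runs with each pair of time points and seeing which best recovers the clones that held up in fermenters. If 48 hours ranks them as well as 72, shorten the runs too.

If wells are also limiting, screen each clone once, with parent and benchmark wells scattered across every plate, then retest the top 10 to 15% in triplicate. To pay for those retests, freeze the supernatants and use an enzymatic xylose assay to decide which deserve HPLC. Use online biomass only to drop clear failures, since good growth doesn't guarantee good ethanol production.

I'd also try replacing YPD with a preculture containing xylose and a little liquor, then inoculating at matched density. That reduces differences in lag caused by the sudden change of medium.

Finally, make the retest resemble your fermenters in liquor strength, pH and oxygen supply, because dilute, aerated wells can favor clones that struggle later. Try any changes on a plate of old confirmed hits and false positives before the new library arrives.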